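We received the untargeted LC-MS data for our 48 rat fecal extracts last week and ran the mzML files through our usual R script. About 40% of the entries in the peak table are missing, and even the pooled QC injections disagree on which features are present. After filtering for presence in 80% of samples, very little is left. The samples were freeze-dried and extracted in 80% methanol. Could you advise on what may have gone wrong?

The likeliest cause is processing that doesn't suit these files. Pooled QCs are the same material, so their disagreement points away from your extraction, which is a standard one. Plot raw ion chromatograms in every QC for ten patchy features.

If the peaks are there, fix the script. Assuming XCMS, confirm that the files are centroided and that fillChromPeaks is run, since skipping gap filling alone can leave 40% missing. Match centWave to the observed peaks, starting around 15 to 25 ppm for a QTOF or 5 to 10 for an Orbitrap, with widths of 5 to 20 seconds for UHPLC. If retention times shift, one compound may be split across rows, so align on the QCs, regroup, and try a bw of 3 to 5 seconds. If clean but weak peaks are still missed, compare a few QCs with prefilter = c(0, 0). The default requires three scans at intensity 100 or more, which can be too strict for files with low intensity values, such as TripleTOF data.

If the peaks are barely above noise, raise the intensity threshold, checking that known compounds keep their adducts. If strong peaks really disappear, plot total signal and internal standards against injection order. A decline or sudden step suggests source fouling or injection trouble, so ask the facility about reinjecting, with more dilute extracts if it was fouling.

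Finally, require 80% presence in at least one group, because fecal metabolites can be truly absent from others. Then keep features with QC CVs below 30% after gap filling, and impute only after that.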